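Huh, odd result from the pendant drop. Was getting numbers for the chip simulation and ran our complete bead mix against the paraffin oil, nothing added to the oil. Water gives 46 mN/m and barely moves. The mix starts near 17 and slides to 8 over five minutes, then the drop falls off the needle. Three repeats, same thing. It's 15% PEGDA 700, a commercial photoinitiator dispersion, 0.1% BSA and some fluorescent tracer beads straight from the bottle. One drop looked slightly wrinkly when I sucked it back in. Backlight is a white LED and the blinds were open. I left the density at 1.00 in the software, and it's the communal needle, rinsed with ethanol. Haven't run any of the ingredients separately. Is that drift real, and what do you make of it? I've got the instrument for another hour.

The drift is almost certainly real, and my first suspect for such a low tension is the photoinitiator dispersion. Check its composition, since water-dispersible TPO, for example, can be 95% surfactant. PEGDA lowers the starting value, while BSA adsorbs slowly and can form a skin that wrinkles. The drop falls once the tension can't support it. Stray light could also be curing a skin, and the tracers may add a little surfactant. Your steady water reading largely clears the needle and oil.

Close the blinds, dim the backlight and run fresh, foil-wrapped mix. If the drift or wrinkling disappears, light was contributing. Then run 15% PEGDA alone, with initiator only, and with BSA only, for five minutes each, rinsing well between them. Use smaller drops and retract each at the end. A big fall with initiator points to its surfactant, and wrinkles with BSA indicate a protein film. If neither matches, try the tracers.

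Save the images and correct the density later. The mix is probably about 1.02 g/mL, which raises your values by roughly 15% against oil at 0.85 without changing the trend.

For the simulation, chip drops form much faster than this drift, so bracket the tension between your earliest reading and the PEGDA-only value. Low tension can tip dripping into jetting and spread your bead sizes. If the dispersion is responsible, reduce it in tenfold steps to the lowest loading that still cures your drops, lengthening the exposure as needed. If you still want less drift, switch to LAP, wash the tracers or omit BSA, depending on the culprit.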